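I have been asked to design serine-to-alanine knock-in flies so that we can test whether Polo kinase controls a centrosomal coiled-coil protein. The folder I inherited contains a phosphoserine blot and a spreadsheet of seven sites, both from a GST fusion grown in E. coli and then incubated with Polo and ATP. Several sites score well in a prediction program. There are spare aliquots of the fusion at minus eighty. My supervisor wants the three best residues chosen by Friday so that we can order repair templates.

Months of crosses will rest on this spreadsheet, so what does it actually show? It says that seven residues carried phosphate at the end of the reaction. I see nothing about the beginning. E. coli can phosphorylate a eukaryotic protein on serine, threonine and tyrosine, and having no kinase domain is no protection. If I choose the strongest hits, I could build flies around the work of a bacterial enzyme. Prediction scores cannot exclude that.

I don't know that this has happened, and there is little evidence on how often it does. The spare aliquots can tell me.

First I'll confirm that they come from the batch used in the assay, because a different purification could carry a different background. I'll blot one untreated, look at each band, and have it analysed with phosphorylation allowed on all three residues. If nothing shows, the usual controls will do.

The comparison that matters most is a paired site map. I'll split one aliquot, incubate it with and without Polo, and have both halves processed together. Only sites that appear or increase will make my shortlist. I'll mark uncovered regions as unknown.

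Could I save time with lambda phosphatase? It may leave real phosphate behind, so I would still need the baseline, and I'd have to remove or inhibit it before adding Polo.

Next I'll measure fresh incorporation with gamma-labelled radioactive ATP, including tubes with no substrate, no Polo and inactive Polo, plus GST alone. If isotope isn't available, I'll divide unsaturated antibody signals by substrate amount, subtract the no-Polo value, and require a repeatable gain that needs ATP and active enzyme.

Finally, I'll make the shortlisted substitutions in the fusion and see whether new labelling falls. Those that pass are worth testing in flies. On Friday I'll bring this plan and ask to hold the template order.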